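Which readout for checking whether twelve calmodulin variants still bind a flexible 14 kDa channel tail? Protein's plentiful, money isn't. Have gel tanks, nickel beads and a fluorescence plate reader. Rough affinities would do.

I'd use native PAGE mobility shifts, since acidic calmodulin runs fast and usually shifts clearly on binding. Incubate 5 µM calmodulin with 0 to 20 µM tail for 30 minutes, then run cold on 12% gels alongside wild type and tail alone. Keep 1 mM calcium in samples, gel and buffer, repeating with EGTA if calcium-free binding matters.

Score loss of free calmodulin against each variant's own no-tail lane, because mutations alter mobility. This ranks weakened variants, though tight binders will look alike.

If complexes smear and only one partner is His-tagged, use nickel pull-downs with 20 mM imidazole and a beads-only control. For better affinities, if your reader measures polarization, compete the unlabelled variants against fluorescein-labelled wild-type calmodulin for the tail. That takes just one labelling reaction.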